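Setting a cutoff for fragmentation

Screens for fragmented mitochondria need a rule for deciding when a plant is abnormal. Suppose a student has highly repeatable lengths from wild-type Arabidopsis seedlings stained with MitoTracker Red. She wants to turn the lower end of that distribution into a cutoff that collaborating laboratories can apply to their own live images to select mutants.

A cutoff inherits any error in its baseline. Staining can make mitochondria appear longer, however repeatably, so her rule could classify healthy, unstained plants as fragmented. She should instead calculate seedling medians from unstained wild type carrying a genetically encoded mitochondrial marker, and set the cutoff from their distribution. Candidates need the same marker, cell layer and light history. Dye may still reveal gross differences between identically stained plants. Its bias is poorly characterized, however, and must be measured locally by comparing stained and mock-treated seedlings in the marker channel.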